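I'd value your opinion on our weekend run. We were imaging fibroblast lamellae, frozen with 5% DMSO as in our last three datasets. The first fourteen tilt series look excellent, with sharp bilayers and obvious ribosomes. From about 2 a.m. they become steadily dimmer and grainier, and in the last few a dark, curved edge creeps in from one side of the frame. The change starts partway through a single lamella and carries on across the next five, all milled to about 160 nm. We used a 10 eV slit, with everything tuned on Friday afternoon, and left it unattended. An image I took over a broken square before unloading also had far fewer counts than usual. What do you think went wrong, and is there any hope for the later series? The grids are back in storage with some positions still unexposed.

The energy filter almost certainly drifted, moving the zero-loss peak onto the edge of your 10 eV slit. That explains the gradual dimming and curved shadow, and low counts over a broken square rule out the specimen. Your freezing and milling need no changes.

To confirm, image vacuum with the slit in and out. If removing it restores the counts and clears the edge, recentre the zero-loss peak and retune the filter. If the shadow stays, check beam and aperture centring, the main alternative. Ask the facility whether room or cooling water temperatures changed around 2 a.m.

Some later series should be usable. Plot counts at matching tilts against time, reconstruct the mildly affected ones, and exclude shadowed regions and bad tilts. Keep their particles as a separate group and include them only if they improve the average. I'd drop the darkest, because the specimen received the full dose while the slit discarded the signal. For the same reason, use the original exposure for dose weighting, and don't reshoot those positions for high resolution.

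The unexposed positions are well worth reloading, after a check for frost and cracks. Tune just before starting and schedule automatic zero-loss centring about hourly, over a broken square. If that isn't possible or drift persists, use a 20 eV slit, which costs little contrast at 160 nm.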